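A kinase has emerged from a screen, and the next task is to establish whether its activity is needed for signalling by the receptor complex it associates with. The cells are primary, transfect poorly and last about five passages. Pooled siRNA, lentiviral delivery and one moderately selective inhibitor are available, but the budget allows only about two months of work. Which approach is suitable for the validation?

I would use knockdown and rescue, comparing wild-type and kinase-dead versions delivered by lentivirus. Knockdown alone removes any scaffolding role along with the activity, and a moderately selective inhibitor can't pin an effect on one kinase.

Since the cells transfect poorly, use an shRNA against the 3′ UTR and rescue with the coding sequence alone, ideally from the same vector so that you select only once. You need a non-targeting control, knockdown alone, and knockdown with each rescue. Mutate the ATP-binding lysine or catalytic aspartate, and use a modest promoter, because excess dead kinase can disrupt the complex.

Spend the first three to four weeks on constructs and virus, ordering synthetic inserts and testing three or four shRNAs in an easy cell line from the same species. Keep the best two. Transduce the primary cells at passage one or two, aiming for 70 to 80% positive cells, select briefly and assay the pools five to seven days later. That leaves about a month for three donors or independent preparations, so freeze early-passage vials now.

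Measure an early phosphorylation event, typically 5 to 30 minutes after ligand, and one downstream output. If wild type restores signalling and the dead kinase doesn't, activity is required, provided both are expressed similarly and still associate with the receptor. If both rescue, a scaffolding role is likely, though residual endogenous kinase could be supplying the activity. If neither does, suspect an off-target effect or a faulty rescue construct.

While you are cloning, run an inhibitor dose series with a 30 to 60 minute pretreatment. Loss of signalling at doses that block the kinase is useful supporting evidence.

If knockdown is poor or toxic, the best alternative is to express an inhibitor-resistant kinase, where a suitable mutation is known, and ask whether it restores signalling under the drug. The siRNA pool is worth using only if a pilot gives about 80% protein loss, and the rescue must then resist every siRNA in it.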